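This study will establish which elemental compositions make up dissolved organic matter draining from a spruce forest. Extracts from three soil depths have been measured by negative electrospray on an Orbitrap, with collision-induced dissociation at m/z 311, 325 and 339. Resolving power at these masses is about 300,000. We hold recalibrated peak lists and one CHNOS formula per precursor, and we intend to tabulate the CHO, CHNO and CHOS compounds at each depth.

Compositions within about 1 mDa merge in these spectra, so a symmetrical peak, particularly one labelled CHOS, may conceal P, Cl or F. Subformula filtering would erase the evidence. We will therefore first calculate measured precursor minus product m/z for all singly charged pairs per window, including unassigned peaks. Differences will be matched at ±0.2 mDa to negative-mode reference losses that also cover those elements. Precursors whose contradictory matches recur above decoy levels will be flagged and reassigned with the extra elements. Because the frequency of such overlaps is unknown, we will seek confirmation at higher resolution.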